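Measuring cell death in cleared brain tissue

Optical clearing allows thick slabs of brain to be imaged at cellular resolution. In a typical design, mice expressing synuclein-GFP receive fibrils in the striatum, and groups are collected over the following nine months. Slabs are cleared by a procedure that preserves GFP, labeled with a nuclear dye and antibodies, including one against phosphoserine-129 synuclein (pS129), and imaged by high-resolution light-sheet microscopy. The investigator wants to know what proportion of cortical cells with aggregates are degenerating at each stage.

Let GFP morphology decide what counts as an inclusion, and treat pS129 as a property to be recorded later. A small proportion of inclusions carry no detectable pS129, and their host nuclei are frequently pyknotic. A colocalization mask thus preferentially removes degenerating cells.

Begin with unseeded transgenic slabs, choosing brightness and volume thresholds that exclude evenly filled cell bodies and presynaptic puncta. In seeded tissue, select regions and segment objects without displaying pS129. Accept compact and flame-shaped bodies, with no roundness filter. Loss of nuclear GFP is a helpful supporting sign.

Next, link each somatic inclusion to its nucleus within the volume. Score pyknosis, pS129 and cell identity in separate passes, distributing NeuN, GFAP and Iba1 among neighboring slabs. Cells without an identity marker stay in the count.

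For each animal, divide pyknotic inclusion-bearing cells by all inclusion-bearing cells, and tabulate the pS129 classes too. The total equals qa + (1 − q)b, where q is the negative share, a is its pyknotic fraction and b is the fraction among positives. Colocalization yields only b. If, for illustration, q were 0.06, a were 0.50 and b were 0.03, it would give 3% in place of nearly 6%. The link is unexplained and has not been well quantified, so all three terms must be measured.

Then divide the results by host type. Neurons may last only about a week with an inclusion, whereas astrocytes can last months and eventually account for most hosts. Pooled pyknosis can consequently be low despite severe neuronal loss. These timings come from one strongly overexpressing line, and striatal seeding may take months to reach cortex, so a pilot is advisable.

Finally, validate the calls in thin sections, where antibody penetration is less limiting. Use anti-GFP to exclude autofluorescence, ubiquitin or X-34 to support aggregation, and TUNEL to support death. Keep X-34 apart from DAPI because their signals overlap.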